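Cells respond to the procedures that ready them for measurement. BeHAPe cells, a human line used for electrical recording, blister when pipetted hard or put in fresh medium. The fragility probably comes from a stray mutation, and it hinders sealing an electrode.

Cotton seedlings given reporter genes by Agrobacterium also switch on wound genes. Strains that yield more signal, for unknown reasons, provoke more of this response. In both systems, preparation changes the specimen.

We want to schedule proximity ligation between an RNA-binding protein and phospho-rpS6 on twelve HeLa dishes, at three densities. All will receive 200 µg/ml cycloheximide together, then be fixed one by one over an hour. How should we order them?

The queue leaves cells alive and reacting for unequal times. The inhibitor stands in for the pipette or bacterium, and late dishes may lose dots, mimicking a density effect. Shuffling would only spread that loss around.

For the one protein characterised, an hour at this dose depletes signal rather than freezing it, probably through initiation arrest, since eIF2α becomes phosphorylated. Emetine behaves similarly.

1. Stagger additions so that each dish gets 100 µg/ml cycloheximide for 15 minutes, then immediate fixation.
2. Interleave the densities, each with a vehicle dish.
3. Confirm near-vehicle counts and, by blot, unchanged eIF2α phosphorylation before comparing densities.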